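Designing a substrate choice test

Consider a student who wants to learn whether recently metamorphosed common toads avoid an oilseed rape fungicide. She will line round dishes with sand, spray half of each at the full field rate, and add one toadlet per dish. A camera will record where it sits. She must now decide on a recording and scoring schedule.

Duration matters more than scoring frequency. Toadlets divide their first hour about evenly between the sides even with products they clearly avoid over a day. Finding nothing in a brief test therefore describes only the period watched.

By contrast, reducing continuous tracking to one position every 15 or 60 minutes scarcely affects mean occupancy, although a borderline result may cease to be significant. Without a pilot validating less, the student should film for 24 hours, using infrared in darkness, score at either interval, and compare the animals' treated-side percentages with 50%.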